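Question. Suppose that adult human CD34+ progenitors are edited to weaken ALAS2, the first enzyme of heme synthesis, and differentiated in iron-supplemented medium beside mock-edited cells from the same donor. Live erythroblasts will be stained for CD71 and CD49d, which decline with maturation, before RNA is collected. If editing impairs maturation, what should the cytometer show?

Model answer. Both readouts assume that abnormal cells keep a normal calibration, and tests with one premise fail together. In yeast toxin assays, clearing, death stains and colony counts all miss cells that respond only by changing shape.

Here, disturbed metabolism could move both markers. In ALAS2-mutant HUDEP-2 cells, both fall although morphology is less mature. Primary cells may do likewise, and so appear advanced when they are behind.

CD49d therefore cannot confirm CD71. Take the direction from blind-scored May-Grünwald-Giemsa cytospins, emphasizing nuclear condensation and size. Restage after differentiation with 1 mM 5-aminolevulinic acid, which bypasses ALAS2 and should restore mature forms. For the RNA comparison, avoid marker sorting, and harvest controls early enough to look no more mature than the edited cells.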